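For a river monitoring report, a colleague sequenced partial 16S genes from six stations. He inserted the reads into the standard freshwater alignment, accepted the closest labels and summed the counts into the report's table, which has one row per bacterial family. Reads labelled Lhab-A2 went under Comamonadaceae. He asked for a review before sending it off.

Accepting the closest label from a fixed alignment can misname closely related genera, because minor alignment errors rival the few bases separating them. Lhab-A2, for instance, apparently includes *Polaromonas* relatives alongside *Limnohabitans*, so a genus table would need the references realigned with the reads.

This table stops at families, however, and both lineages belong to Comamonadaceae. Moving a read between them leaves his totals untouched. His routine procedure suits the question, and he can send the report without rebuilding any trees.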